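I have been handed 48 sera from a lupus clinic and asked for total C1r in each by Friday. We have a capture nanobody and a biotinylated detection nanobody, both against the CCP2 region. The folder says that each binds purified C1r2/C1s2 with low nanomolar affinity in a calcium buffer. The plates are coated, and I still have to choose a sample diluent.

Most people would keep the calcium buffer that gave such good binding, but I could get blank wells that way. Serum C1r sits with C1s and C1q in assembled C1, which probably hides these epitopes, and the affinity measurements left out C1q. I cannot trust dilution to free it either, even at 1:100. Since C1 needs calcium, I will dilute sera and standards in calcium-free buffer containing 5 mM EDTA. The evidence for this is thin, so first I will run one serum and purified C1r with and without EDTA, looking for a gain only in serum.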